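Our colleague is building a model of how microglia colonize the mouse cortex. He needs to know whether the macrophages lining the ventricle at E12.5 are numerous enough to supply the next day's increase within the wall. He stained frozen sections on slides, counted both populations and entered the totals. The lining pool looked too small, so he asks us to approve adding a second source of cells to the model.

That shortfall cannot yet justify a second source. Cryosections shed macrophages from the exposed lining while retaining those inside tissue, which selectively shrinks his starting pool. He should recount in new, agarose-embedded brains cut into roughly 500 µm vibratome slices. The essential step is to cover each slice with agarose again straight after cutting, then immunostain through the gel, which holds the cells in place. Since validation is sparse, he should confirm retention by imaging reporter slices before and after staining, and only then refit the model.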